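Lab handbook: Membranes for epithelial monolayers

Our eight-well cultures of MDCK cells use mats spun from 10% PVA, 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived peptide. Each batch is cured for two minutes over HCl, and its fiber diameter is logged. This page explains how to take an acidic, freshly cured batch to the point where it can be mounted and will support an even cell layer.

1. Hold the mats dry under vacuum. Never pre-rinse them, because water or medium draws out the peptide and erases its adhesion benefit.
2. Submerge them directly in 1 M NaOH for 12 hours at room temperature, wearing protection against caustic splashes. This is the decisive step, since base applied first retains the peptide without a coupling reaction.
3. Wash with medium until its pH no longer shifts, because residual alkali harms cells.
4. Recheck retention with labeled peptide whenever the recipe changes, because support for this procedure comes from a single formulation.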